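Inducer added at inoculation, to repress a bacterial gene needed for feeding, can slow growth less than inducer added during early exponential growth. Possibly, poorly repressed cells get the chance to take over.

Likewise, after polyethylenimine carries a gene editor into cultured cells, the edited share can shrink, probably because those cells received the most toxic reagent. Both suggest that multiplication favours the least burdened.

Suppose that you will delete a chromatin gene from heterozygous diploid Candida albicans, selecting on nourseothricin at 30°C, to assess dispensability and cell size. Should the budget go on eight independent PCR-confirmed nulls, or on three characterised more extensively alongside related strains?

Here too, growth comes between treatment and measurement.

| Case | Burden | Possible winners |
|---|---|---|
| Bacteria | Repression | Weakly repressed cells |
| Transfection | Toxic reagent | Lightly dosed cells |
| Candida | Deletion | Cells with a tolerant background |

In Candida, separately made nulls can all carry chromosome-scale loss of heterozygosity (LOH), perhaps because nothing else survives. Locus PCR misses it. Eight matching clones could therefore make an essential gene seem optional, and share a size change that the deletion didn't cause.

Choose the three, and sequence their genomes with the immediate parent, single-allele deletions and other edits made the same way. LOH appears where parental allele fractions near 0.5 become 0 or 1. Similar rates in controls point to the method, while LOH only in nulls suggests selection. If all three have large tracts, report essentiality as unresolved and measure each against its own add-back.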